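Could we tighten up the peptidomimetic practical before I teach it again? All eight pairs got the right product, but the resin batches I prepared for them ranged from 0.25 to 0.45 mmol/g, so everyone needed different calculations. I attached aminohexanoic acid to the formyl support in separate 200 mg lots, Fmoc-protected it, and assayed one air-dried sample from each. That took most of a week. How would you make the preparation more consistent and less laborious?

Make one large batch, assay it properly, and split it afterwards. Eight pairs need 1.6 g, so prepare about 2.5 g to cover assays and mishaps. Everyone then shares one loading and one set of calculations, and the work should take two or three days.

Keep your existing chemistry, since it gave the right product, but use a fritted vessel large enough for the slurry to move freely, with about 10 mL of solvent per gram. Shake or rock it, because stir bars grind the beads. The likeliest source of scatter is aminohexanoic acid's poor solubility, which leaves each lot seeing a different concentration. If yours stays cloudy, dissolve 20 equivalents in glacial acetic acid and add dry methanol to reach 3:2 acid to methanol, using more solvent as needed. For indole aldehyde resin in this mixture, form the imine over plenty of 3 Å molecular sieves, which can give better loading than trimethyl orthoformate, and remove them before reduction. Other supports may differ, so try any change on 100 mg first and check the loading.

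After Fmoc protection, check a few beads with chloranil and repeat the protection if secondary amine remains. Wash thoroughly, finish with dichloromethane, and dry under vacuum to constant weight. Air-dried resin retains variable amounts of solvent, so some of your spread may have come from the assay itself.

Mix the dry batch and assay three samples of 5 to 10 mg, aiming for agreement within about 5%. Then dispense by amount, for example 0.06 mmol per syringe, which is 171 mg at 0.35 mmol/g. The handout can stay the same every year, with only your dispensing mass changing. Stored cold and desiccated, a double batch could cover the next class too, after a fresh assay.

If you have leftover lots, pool them as a slurry, dry them and assay the blend. If the target allows a different attachment point, commercial preloaded resin would remove the preparation altogether.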